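Whose protein does a protein assay measure? Fat cells isolated in albumin retain it through repeated washes. The assay counts it as cellular protein, so blots receive less cell material than intended. In general, a signal with several sources overstates whichever one gets the credit.

**Exercise**

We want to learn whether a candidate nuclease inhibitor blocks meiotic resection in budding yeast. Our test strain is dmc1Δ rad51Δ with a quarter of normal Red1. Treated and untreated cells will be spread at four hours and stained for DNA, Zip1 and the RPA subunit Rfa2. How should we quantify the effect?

**Solution**

An antibody reports its protein wherever it lies, so summing pools every source. Here RPA on resected DNA corresponds to cellular protein, and large RPA clumps in DAPI-poor regions correspond to albumin. Clumps become commoner as Red1 falls and occur even in rad50S cells, whose breaks go unresected. An effective inhibitor could therefore look weak.

Do not equate whole-nucleus Rfa2 with resection. Unlike albumin, clumps cannot be left out of a buffer, so separate them during analysis. Set area and DAPI cutoffs on a matched rad50S strain, then score at least 100 Zip1-positive nuclei per condition blind. Record clumps apart from chromosomal foci and tracks, keeping clump-bearing nuclei. Establish any shortening of resection by hotspot Southern blot, measuring break levels separately.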